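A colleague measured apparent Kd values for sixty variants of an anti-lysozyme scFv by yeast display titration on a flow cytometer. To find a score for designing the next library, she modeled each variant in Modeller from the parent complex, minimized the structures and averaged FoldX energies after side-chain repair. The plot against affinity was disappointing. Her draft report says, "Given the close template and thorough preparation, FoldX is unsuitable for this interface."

**Review.** The conclusion goes further than the work allows. Every structure came from one program, so the disappointing plot belongs to Modeller and FoldX jointly. That is true whether affinities come from a cytometer or a biosensor. Her precautions were sensible, but averaging only reduces scatter among models, and repair keeps whatever backbone it is given. A score can still lose something like half its correlation through the choice of builder.

Before circulating the report, she should add a Rosetta arm with the template and minimization unchanged. Each arm needs roughly twenty models of every variant and of the parent. She should score both with FoldX and a few inexpensive alternatives, preserving their preparation steps, and compare the per-variant means with RT ln Kd. A bootstrap across variants will show whether the differences are credible, and clones excluded from that comparison should confirm the preferred pairing.

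Improvement is not assured, as the effect has little testing across antibodies. If FoldX does poorly in both arms, she will have much firmer grounds for rejecting it.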